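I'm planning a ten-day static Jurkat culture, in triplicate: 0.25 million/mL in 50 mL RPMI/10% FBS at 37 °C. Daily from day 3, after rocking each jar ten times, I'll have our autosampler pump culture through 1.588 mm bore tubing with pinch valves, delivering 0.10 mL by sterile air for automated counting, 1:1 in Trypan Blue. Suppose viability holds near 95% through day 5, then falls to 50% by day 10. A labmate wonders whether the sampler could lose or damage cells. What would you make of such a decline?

The sampler could in principle injure cells through shear, crushing at the pinch valves or contact with air interfaces. However, the 1.588 mm bore is over a hundred times the diameter of a Jurkat cell, and a closing valve traps only a small share of the liquid. To explain the decline, sampling would have to kill nearly half the cells on day 10, although the same procedure left 95% viable on days 3 to 5. Starved cells may be somewhat more fragile, but that would modestly amplify a deterioration already under way.

Cells could also be lost through settling or in the film left on the tubing, which can matter for a 0.10 mL sample. That mainly affects concentration. Turning a true viability of 95% into 50% would require selectively losing about 95% of the live cells while retaining the dead ones, and only late in the run. This is implausible for a non-adherent line mixed before each draw.

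The culture itself offers a much stronger explanation. With a doubling time of roughly one to one and a half days, 0.25 million cells per mL becomes roughly 2 million by days 3 to 5, near the usual ceiling for static culture. Without feeding, glucose and glutamine run down while lactate and ammonia accumulate, and several further days in that medium should cause substantial death.

The decline is therefore best read as the real death phase of an exhausted batch culture, with little contribution from the sampler. A hand-pipetted sample from the same jar on a late day would answer the labmate directly and should give similar viability. If healthy cells are needed through day 10, the cultures should be split into fresh medium from about day 3 or 4.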